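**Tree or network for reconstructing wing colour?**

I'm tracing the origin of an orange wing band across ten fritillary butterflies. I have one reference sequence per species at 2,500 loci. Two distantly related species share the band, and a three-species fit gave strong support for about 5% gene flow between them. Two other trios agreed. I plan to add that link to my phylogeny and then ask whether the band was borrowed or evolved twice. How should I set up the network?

Check the link before building on it, because your borrowing hypothesis depends on it. With one sequence per species, support at this level can flip when you change either the species sampled or the other gene flow allowed. Trios can agree and still share the same omissions.

In bpp, start with all ten species on a fixed tree, using two random halves of your loci. Find the major events elsewhere, including those between sisters or ancestors. Add sets of roughly five species that include the lineages concerned. **Fit both the five-species and ten-species sets with those events included and excluded.**

Put a uniform prior on the introgression probability φ. For each direction, divide 0.01 by the posterior probability that φ<0.01, then check using 0.001 in both places. A Bayes factor above 100 supports the link, and one at or below 0.01 rejects it.

Adopt the link only if support survives every setup, including all ten species. Otherwise, treat conflicting verdicts as unresolved and reconstruct the band both with and without it. This sensitivity is thinly documented, and the largest run isn't automatically right.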